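**Lab handbook: interpreting deletion constructs**

Geneticists tend to assume that tagging the peptide left by an early stop codon merely makes it visible. However, an apparently active peptide can stop working when tagged, possibly through disturbed folding or binding. The mutation then passes for a complete knockout, and a healthy mutant suggests that the protein is unnecessary.

NMR spectroscopists may likewise trust a nonmagnetic copy of their distance-measuring label as an inert reference. On a carrier protein's swinging arm, that copy can hamper movement and divide peaks in two, probably by settling on the protein's surface. Using just one of those peaks inflates the distances.

Both fields let a decorated molecule speak for a different one, although the decoration alters its behaviour.

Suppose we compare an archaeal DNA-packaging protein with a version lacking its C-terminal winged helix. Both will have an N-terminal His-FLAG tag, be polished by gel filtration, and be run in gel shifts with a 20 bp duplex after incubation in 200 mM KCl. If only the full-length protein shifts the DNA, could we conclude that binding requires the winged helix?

The tagged truncation resembles the tagged peptide, since either alteration could explain its silence. As with the NMR reference, a seemingly well-matched pair may hide unequal label effects. If the tag covers a second DNA-binding surface, we would exaggerate the winged helix's role. That is the probable explanation where this artefact occurs, and it needs checking in an archaeal protein.

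A tag common to both constructs can disable just the shorter one. Independently, DNA length can change which binds better. Limit the claim to these fusions and this probe until the following is done.

1. Prepare both proteins untagged, or test both with the tag at the other end.
2. Titrate every version against about 1 nM duplexes of 20, 40 and 60 bp.
3. Where binding is measurable, calculate R = KD(truncated)/KD(full-length). A change in R with tagging, beyond replicate error, indicates interference.
4. Favour untagged results. Report weakened binding as a contribution, and claim a requirement only if binding is lost under all conditions.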